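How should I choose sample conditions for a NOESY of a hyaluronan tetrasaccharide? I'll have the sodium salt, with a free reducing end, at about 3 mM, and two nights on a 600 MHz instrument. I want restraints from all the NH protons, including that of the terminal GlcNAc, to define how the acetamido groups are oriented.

**Best answer.** Before adopting a customary pH, ask whether your molecule belongs to the class that the custom was built on, since inherited numbers mislead outside it. In neuronal imaging, amplitude norms from one calcium indicator can make healthy animals carrying another look impaired.

Hyaluronan has such a case. After reductive amination with 2-aminobenzoic acid, the tetrasaccharide has an aniline NH and a ring-opened amide NH, reportedly best observed together at pH 9.4. A screen confined to generic predictions would miss that.

Your reducing end is free, though, so you have no such linker. These are ordinary hyaluronan amides, for which the standard conditions were developed, and base could epimerise or degrade your sugar. Dissolve it in 95% H2O and 5% D2O, adjust to pH 6, and record the NOESY.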